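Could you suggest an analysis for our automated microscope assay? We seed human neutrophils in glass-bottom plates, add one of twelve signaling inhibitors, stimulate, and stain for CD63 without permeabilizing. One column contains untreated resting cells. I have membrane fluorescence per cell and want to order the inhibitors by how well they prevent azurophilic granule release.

Ordering by fluorescence could make a complete blocker look mediocre. Other vesicles also deliver CD63, so, depending on the pathway inhibited, roughly half the staining may persist when cargo release has stopped. Evidence is limited, so compare both readouts yourself.

Repeat with unstimulated and stimulated wells for each inhibitor, since treatment can lower resting CD63 too. Before staining, collect supernatants for a myeloperoxidase ELISA. Subtract each treatment's own baseline, then calculate 100 × (1 − treated increase/vehicle increase). Rank nontoxic inhibitors on myeloperoxidase across at least three independent experiments, showing imaging alongside.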